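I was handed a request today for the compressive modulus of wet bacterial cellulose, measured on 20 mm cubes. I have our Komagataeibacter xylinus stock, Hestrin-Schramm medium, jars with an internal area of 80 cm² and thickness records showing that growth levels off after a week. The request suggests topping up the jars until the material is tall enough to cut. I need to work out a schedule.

Most people would pipette a little medium onto the floating pellicle each morning. But even 1 mm daily can sink it as it gets heavier, and a separate sheet then grows overhead. My modulus would describe loose layers settling and slipping.

So I need to anchor the first pellicle. I will fix woven stainless mesh rigidly and level, then add inoculated medium until the meniscus meets it. I want openings near 1 mm, since cellulose fails to grow into 0.2 mm mesh and 2 mm mesh keeps too much at peeling. That size is only roughly established, so I will try its neighbours in spare jars.

Once the pellicle forms at 28 °C, I will add 0.1 × 80 = 8 mL daily from above, leave the mesh still and log thickness. I should allow about a month, including a trimming margin. Liquid gaps mean checking attachment, then reducing feed if pooling persists.

Before testing, I will peel, wash and section each slab, rejecting any whose layers slide.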